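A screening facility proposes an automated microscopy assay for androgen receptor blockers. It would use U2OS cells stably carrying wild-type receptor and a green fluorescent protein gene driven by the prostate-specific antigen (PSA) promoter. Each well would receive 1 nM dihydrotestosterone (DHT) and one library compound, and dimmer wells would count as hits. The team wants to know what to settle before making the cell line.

Compare promoters at the screening dose before building the line.

Question 1: Why isn't tight DHT binding enough to justify 1 nM?

Answer: The reporter also shapes the dose response. In transiently transfected COS-7 cells, PSA promoter luciferase is strongly induced at 10 nM but scarcely at 1 nM. GRE2-TATA-Luc, driven by two hormone response elements, rises about 25-fold at 1 nM in those cells. If the fluorescent PSA construct behaves similarly, uninhibited wells will already be dim and blockers will be missed.

Question 2: What should the pilot contain?

Answer: Laboratories get differing results even with luciferase, so this imaging system needs its own measurements. Test fluorescent versions of both constructs in U2OS cells with vehicle and 0.1, 1 and 10 nM DHT. Use the screening microscope, and record background as well as induction.

Question 3: How should the team choose?

Answer: Keep PSA if 1 nM separates cleanly from vehicle. If only the two-element promoter achieves that separation, build the line with it.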